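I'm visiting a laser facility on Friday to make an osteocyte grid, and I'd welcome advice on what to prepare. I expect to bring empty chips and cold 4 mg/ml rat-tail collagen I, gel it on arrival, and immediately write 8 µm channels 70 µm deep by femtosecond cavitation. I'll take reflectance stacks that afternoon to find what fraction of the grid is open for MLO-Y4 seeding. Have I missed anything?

The open channels in a reflectance stack are the spaces left behind once the laser's bubbles have collapsed. When your collagen has only just gelled, the channels close along with the bubbles, so Friday's stacks would show a grid you could not seed. Given a day before writing, the same gel keeps its lumens.

Fill the chips in your own lab on Thursday, early enough for them to have been set for 24 hours when your slot begins. Keep them sealed under buffer overnight and in transit, and write your grid in those.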